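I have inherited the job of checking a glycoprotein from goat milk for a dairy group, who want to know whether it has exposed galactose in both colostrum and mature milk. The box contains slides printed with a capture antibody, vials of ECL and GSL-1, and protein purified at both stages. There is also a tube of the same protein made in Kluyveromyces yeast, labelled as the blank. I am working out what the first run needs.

A spot lights up whenever the lectin sticks to something the antibody has caught, whether or not that something is galactose. ECL, GSL-1 and EEL can all stick to yeast-made protein showing only high-mannose N-glycans, and the first two may read higher on it than on a galactosylated form. If I trust that label, I could score both milk samples as falsely negative. Results elsewhere conflict, and I cannot assume this yeast behaves like Pichia, so I will test the tube against buffer spots.

My real blanks will come from the milk protein. I need β1-4-galactosidase for ECL, and α-galactosidase with α-N-acetylgalactosaminidase for GSL-1, plus mock digests and independent proof of removal. I will match capture by antibody and use the rising part of a dilution series. If the digested wells are near background, their mean plus three standard deviations gives each cutoff. Positives must beat it and fade with digestion.

The milk protein might be mannose-rich too, so I will add microvirin. If that binds, I will claim galactose only with galactosidase or mass spectrometry evidence.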